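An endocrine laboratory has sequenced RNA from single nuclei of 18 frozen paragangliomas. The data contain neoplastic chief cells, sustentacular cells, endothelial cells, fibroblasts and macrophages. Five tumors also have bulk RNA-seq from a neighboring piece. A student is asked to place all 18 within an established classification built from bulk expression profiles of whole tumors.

Recovered nuclei need not mirror each cell type's share of bulk RNA, because tissue pieces, nuclear recovery and RNA content all vary.

**1. Which nuclei should represent each tumor, and why?**

Only the neoplastic ones should, as identified by markers and inferred copy-number changes. Even the diploid sustentacular cells are left out. Pooling everything can shift a tumor toward reference samples that merely share its normal cells.

**2. How do those nuclei yield a subtype?**

The student sums their raw counts per tumor, quantile-normalizes to the reference's log scale, and removes platform offsets while protecting genotype differences. She then centers the cluster-defining genes as in the reference, projects into its fixed embedding, and reads the neighboring labels.

**3. Suppose an all-nuclei sum suggests a different, highly vascular subtype. Which call stands?**

She should favor the neoplastic call and inspect the endothelial fraction, since vascular subtypes can still be recognizable from tumor cells alone. Experience differs between laboratories, so she should check which profile better matches her five bulk samples.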